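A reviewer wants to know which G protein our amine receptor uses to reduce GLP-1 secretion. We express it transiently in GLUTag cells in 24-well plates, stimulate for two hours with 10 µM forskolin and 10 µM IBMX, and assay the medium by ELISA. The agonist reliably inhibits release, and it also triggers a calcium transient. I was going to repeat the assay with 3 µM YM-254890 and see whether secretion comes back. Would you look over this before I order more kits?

Replace forskolin/IBMX with phorbol 12-myristate 13-acetate (PMA) for the YM experiment. At 3 µM, YM strongly reduces forskolin/IBMX-evoked secretion even in GLUTag cells lacking your receptor. You could remove the receptor's inhibition completely, see secretion stay low, and wrongly dismiss Gq. Some suppression persists at 100 nM, so dilution will not fix it.

1. Use 300 nM PMA in 1 mM glucose for your two-hour incubation. It acts on protein kinase C, below Gq in the pathway. Expect roughly four times basal release, with no detectable loss to YM.

2. Try your agonist against PMA on a small scale, as inhibition may be modest. If you cannot see it, pilot 50 mM KCl, which mostly escapes suppression but has had less testing. If only forskolin/IBMX shows the effect, tell the reviewer the result is provisional and pursue a genetic test.

3. Let the calcium transient determine the YM dose. Preincubate for 15–30 minutes, titrate from about 100 nM, and keep the smallest dose giving nearly full block. Make sure 15 mM KCl still raises calcium normally.

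4. Set up twelve conditions: buffer, PMA, and PMA with agonist, each with vehicle or YM, in receptor-transfected and mock-transfected cells. Go no further unless the PMA-only response holds up under YM.

5. Work out 100 × (GLP-1 with PMA and agonist / GLP-1 with PMA only − 1), giving the vehicle and YM groups their own denominators. Compare across independent transfections and show the raw values too. Less inhibition with YM favors Gq, while undiminished inhibition despite calcium blockade weighs against it.

6. Add a Gi/o arm with overnight pertussis toxin at 100 ng/mL, checking that it reverses inhibition by 1 µM somatostatin. You can keep forskolin/IBMX here because the toxin spares that response. This arm matters because a calcium transient alone does not tell you which pathway restrains secretion.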